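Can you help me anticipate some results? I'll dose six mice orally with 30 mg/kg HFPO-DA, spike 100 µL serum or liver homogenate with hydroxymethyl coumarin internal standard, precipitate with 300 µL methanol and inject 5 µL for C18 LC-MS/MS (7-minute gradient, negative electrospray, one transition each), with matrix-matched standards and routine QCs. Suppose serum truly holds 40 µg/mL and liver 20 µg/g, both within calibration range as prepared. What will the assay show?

It helps to put the amounts side by side. At about 330 g/mol, your serum contains roughly 120 µM HFPO-DA and your liver roughly 60 µmol/kg. Without further dilution, precipitation leaves about 10 µg/mL in the serum extract, or 50 ng per injection, with less from liver homogenate. That is well within the column's capacity. It could flatten the electrospray response, but you specify that the prepared samples fall within the calibration range, so saturation should not distort them.

Methanol leaves salts, bile acids and phospholipids behind in the extract, and a single transition gives you no ion ratio to expose an interference. Still, a natural compound would have to match the retention time, precursor mass and fragment mass together. To shift your result by 10%, it would need a signal equivalent to 4 µg/mL in serum or 2 µg/g in liver. Background in a selective transition for a fluorinated acid is more plausibly equivalent to a few ng/mL, roughly a thousand times smaller. The coumarin transition is less distinctive, but a normal spike should dwarf its background, and unspiked matrix blanks would reveal any overlap.

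Those same components could suppress ionization without producing a peak, and the coumarin will not track HFPO-DA exactly. Your matrix-matched standards experience much the same suppression and extraction losses, however, so mainly the smaller differences between animals remain. Three volumes of methanol are also ample to precipitate the protein and release bound analyte.

You should see about 40 µg/mL in serum and 20 µg/g in liver once homogenization and dilution factors are applied, typically within roughly 10–15%. The liver-to-serum ratio should be close to 0.5, and endogenous interference is unlikely to move it appreciably.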